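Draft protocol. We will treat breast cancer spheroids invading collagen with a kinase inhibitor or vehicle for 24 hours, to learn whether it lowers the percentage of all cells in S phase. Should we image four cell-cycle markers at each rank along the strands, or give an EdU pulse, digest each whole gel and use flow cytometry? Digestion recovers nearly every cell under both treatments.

Comments. Selective loss during digestion is no worry, given near-complete recovery.

Flow cytometry merges positions, and merging can erase opposing local trends. In some laboratories, though not all, strand cells replicate at the rear and advance in G2, so leaders can divide most with the least EdU, a split that two-colour FUCCI blurs. Anyone locating divisions should check for that. You want one culture-wide S fraction, however, and cells exchanging places cannot change it. Choose flow cytometry.

1. Pulse both groups with 10 µM EdU for 30 minutes.
2. Digest, fix and detect EdU, gating on single cells.
3. Compare positive percentages across independent experiments.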